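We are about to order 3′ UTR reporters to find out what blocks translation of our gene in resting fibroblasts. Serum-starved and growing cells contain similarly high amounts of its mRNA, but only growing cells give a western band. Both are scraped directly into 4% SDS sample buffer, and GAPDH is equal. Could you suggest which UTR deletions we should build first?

Your translation block rests on a blank lane from SDS lysis without added salt, which can underreport a protein despite equal GAPDH. Before ordering reporters, lyse matched pellets from both conditions in your buffer with and without 300 mM NaCl. Sonicate and heat identically, then blot equal cell equivalents together. The benefit is known for only one protein, so check that any gain repeats and that knockdown removes the band. If so, use salt throughout. Investigate degradation and translation only if resting cells still have little protein for their mRNA.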